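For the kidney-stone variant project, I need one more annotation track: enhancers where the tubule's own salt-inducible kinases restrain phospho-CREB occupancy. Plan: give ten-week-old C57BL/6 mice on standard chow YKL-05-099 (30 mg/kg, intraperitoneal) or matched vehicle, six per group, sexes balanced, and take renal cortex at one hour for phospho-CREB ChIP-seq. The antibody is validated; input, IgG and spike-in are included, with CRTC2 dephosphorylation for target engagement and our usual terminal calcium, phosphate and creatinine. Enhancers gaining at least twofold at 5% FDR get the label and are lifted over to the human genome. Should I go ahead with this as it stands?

My label claims that kinases inside the tubule restrain these enhancers, so I need to ask what else could produce a gain after an intraperitoneal dose. Timing seems fine: an hour allows CRTC2 to move into the nucleus while limiting secondary transcription. Cell mixture bothers me little, because cortex is dominated by tubular epithelium. Liftover will lose some enhancers, but that mainly makes the track incomplete.

The harder issue is that the drug reaches the whole mouse. Salt-inducible kinases act on CRTC coactivators, whereas CREB itself is phosphorylated by PKA and other kinases. Released CRTC could stabilise CREB on DNA, so a local gain is plausible, but a hormone raising tubular cAMP would give the same picture. Parathyroid hormone is the obvious candidate. The parathyroids are exposed too, their secretion can change within minutes, and renal cortex responds strongly, at the very mineral-handling genes I care about for stones. Labs have reported mixed results on such a rise, so I don't know that this dose raises the hormone, but nothing in my design excludes it.

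Would my controls reveal that? CRTC2 dephosphorylation would not, because parathyroid hormone inhibits the same kinases through PKA. Calcium and phosphate could still look normal an hour into a hormonal surge, and creatinine says nothing about one. Input, IgG and spike-in establish that the occupancy is real without identifying its cause. I could get a clean, reproducible track with the wrong mechanism attached, and the twofold threshold might even favour the hormone-driven sites.

I won't start the sequencing experiment as it stands. First I'll give a small cohort of both sexes the same dose or vehicle and measure plasma intact parathyroid hormone at about 15 and 60 minutes. If it stays flat, I'll proceed as designed. If it rises, I'll reserve the label for enhancers that also respond to the drug in isolated cortical tubules. A surge is only a risk, but I'm confident it is plausible enough to justify one immunoassay before I interpret human variants against this track.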